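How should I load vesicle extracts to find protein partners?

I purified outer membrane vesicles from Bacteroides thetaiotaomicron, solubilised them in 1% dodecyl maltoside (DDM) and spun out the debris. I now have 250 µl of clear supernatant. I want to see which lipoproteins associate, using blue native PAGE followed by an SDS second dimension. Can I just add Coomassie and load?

Best answer: Wash the extract on an ultrafilter first. Even a clear vesicle extract can smear, erasing the vertical alignment of spots that identifies partners. The suspected cause is solubilised lipid, which another spin or a desalting column is unlikely to remove.

Set aside 50 µl and keep everything cold. Mix the other 200 µl with 1.8 ml of native sample buffer containing 0.5% DDM. Bring it back to 200 µl on a 100 kDa regenerated cellulose filter, starting at about 3,000 × g and mixing gently between short spins. The cutoff matters because tighter membranes concentrate the roughly 70 kDa DDM micelles. You can wash a portion again using 0.1% DDM.

Remeasure the protein. Immediately before loading, add Coomassie G-250 to a quarter of the detergent concentration, which means 0.5 µl of 5% dye per 20 µl at 0.5% DDM.

Support for this is qualitative and comes from one species, so run equal protein amounts after zero, one and two washes. Keep the mildest treatment that gives compact, aligned spots, and check the filtrate for lost lipoproteins.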